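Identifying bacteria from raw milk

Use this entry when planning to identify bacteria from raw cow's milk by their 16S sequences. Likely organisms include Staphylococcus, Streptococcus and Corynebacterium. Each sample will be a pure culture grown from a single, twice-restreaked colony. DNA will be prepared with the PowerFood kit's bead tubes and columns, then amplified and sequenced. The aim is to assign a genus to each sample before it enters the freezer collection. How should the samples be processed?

Follow the ordinary kit procedure. Extraction needs more thought when a mixed community is profiled from milk depleted of fat, casein and cow DNA. There, beads alone give lower Staphylococcus and Streptococcus shares and Shannon diversity than a protocol with enzymes, heating and shorter beating. That result varies between labs, so community projects should check it on their own samples and a whole-cell mock. Here each tube holds one organism. Opening a larger fraction of its cells cannot change its identity, and all you need is enough amplicon.

1. Inspect the plate for uniform colonies and record the culture number. This ties the sequence to the stock that will be frozen.
2. Pellet fresh culture, using the volume recommended by the kit, and remove the medium. Too much material can overload the column.
3. Resuspend in Solution MBL and transfer to a bead tube. Start a tube without cells alongside it, so that reagent contamination can be recognised.
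4. Beat at the usual kit setting. A culture pellet contains so many cells that even partial breakage supplies ample template.
5. Complete the inhibitor removal, binding, washing and elution as directed. Include the drying spin, because leftover ethanol can inhibit PCR.
6. Amplify the 16S gene with the standard primers, including the extraction blank, a water control and a known positive. These distinguish contamination and PCR failure from a poor extract.
7. Check for a single band of the expected size and clean negative controls. Yield is a suitable test here, since no proportions will be calculated.
8. Clean the product and submit it for Sanger sequencing in both directions. Overlapping reads help to resolve doubtful bases.
9. Trim poor-quality ends, which can cause false mismatches, and compare the consensus with a curated 16S database. Record the genus and add the culture to the collection.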